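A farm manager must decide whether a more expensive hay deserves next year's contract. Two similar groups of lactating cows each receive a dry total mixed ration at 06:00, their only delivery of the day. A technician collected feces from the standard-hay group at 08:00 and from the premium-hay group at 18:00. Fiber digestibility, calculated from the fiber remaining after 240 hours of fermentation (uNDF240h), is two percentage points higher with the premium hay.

**Does this justify the contract?**

It does not yet. Fecal uNDF240h and calculated fiber digestibility tend to be lowest 0–4 hours after feeding and near their peak at 12 hours. Timing alone could explain the gap.

**How should the farm resample?**

It should sample both groups for three days at 14:00, eight hours after feeding, or average samples from 18:00 and the next 06:00 delivery.

**How can it confirm that these times represent the day?**

Since supporting evidence is limited, it should compare them with round-the-clock composites from several cows before pricing any advantage.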